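Focus down through a whole flatworm labelled for RNA, and the cells grow dim. A clearing solution brightens them, possibly by removing lipids and loosening fixed tissue. A projection of all the planes can hide the problem. Reagents that work well at a surface may achieve little at depth, and a convenient check can overlook it.

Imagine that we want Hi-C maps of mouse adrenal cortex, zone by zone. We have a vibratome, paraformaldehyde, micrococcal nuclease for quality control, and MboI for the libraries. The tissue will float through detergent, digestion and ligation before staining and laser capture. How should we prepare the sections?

MboI is our probe, and nuclei in the middle of a section are our deep cells. If they stay uncut, we lose their contacts. Micrococcal nuclease could flatter us as the projection does: in liver it digests thick sections, while MboI, perhaps hampered by size, does poorly beyond about 10 µm. Adrenal tissue may behave likewise.

The worm has to stay whole, but we are free to slice. Aim for one nuclear diameter, about 8–10 µm, and let fixation provide the strength. Borrow the liver conditions, 1% paraformaldehyde for 4 h at 17°C, and check that sections survive 1.2% SDS at 65°C for an hour. Then run MboI digests of several thicknesses on a gel, and accept only a thickness that gives a clearly shortened smear.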